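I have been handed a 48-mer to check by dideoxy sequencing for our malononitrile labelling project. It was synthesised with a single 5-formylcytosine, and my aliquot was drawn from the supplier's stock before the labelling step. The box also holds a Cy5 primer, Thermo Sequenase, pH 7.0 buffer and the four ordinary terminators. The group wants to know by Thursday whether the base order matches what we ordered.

My default is a standard four-lane reaction with balanced dNTPs, whose weakness in this project would be pausing at the malononitrile adduct. At neutral pH, Thermo Sequenase puts either A or G opposite that adduct and hesitates after A, leaving short products across the lanes. That is when I would drop dATP to 37.5 µM and raise dGTP to 150 µM.

This aliquot, though, was taken before labelling, so it contains no adduct. Plain 5-formylcytosine pairs with G much as cytosine does, and I have no reason to skew the pool.

I will use the standard mix, then. I will anneal the primer, divide the reaction among the four terminators at their usual ratios, extend and run a denaturing gel, with my customary terminator-free control alongside. The modified position should give a band in the ddGTP lane, which I will record as template C. Then I can compare the whole read with the order sheet. My report will say that this checks the base order but cannot confirm the formyl group.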